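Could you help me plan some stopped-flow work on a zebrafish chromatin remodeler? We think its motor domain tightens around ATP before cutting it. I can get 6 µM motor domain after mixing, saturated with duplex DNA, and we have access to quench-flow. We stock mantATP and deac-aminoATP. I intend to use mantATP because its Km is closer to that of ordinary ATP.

Let the diphosphates decide the label. Km does not tell you whether product stays bound, and product that leaves takes its extra fluorescence with it. That loss can hide or even invert the rise from tightening.

1. Mix each labeled ADP with motor-DNA at several nucleotide concentrations. Plot the observed rate against concentration and divide intercept by slope to obtain Kd. Intercepts are imprecise, so confirm the off-rate by displacement with plain ADP.
2. Estimate occupancy as 6/(6 + Kd), with Kd in µM. You need about 0.7 µM for 90%. Take the best-retained label, provided its triphosphate is cleaved and binds several times faster than the following step.
3. Record with 6 µM protein and 1 µM analog. Run the diphosphate alone against protein too, and check that the endpoints agree.
4. Time cleavage by quench-flow. If tightening limits it, both will have one rate.
5. Establish order using ATPγS with the same fluorophore, over an interval with no appreciable hydrolysis. Look for a slow phase that persists, approaches a limiting rate as protein increases, and remains with a single label isomer.

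Evidence for this masking is limited, and labels may sense different motions, so rely on affinities measured with your own remodeler.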